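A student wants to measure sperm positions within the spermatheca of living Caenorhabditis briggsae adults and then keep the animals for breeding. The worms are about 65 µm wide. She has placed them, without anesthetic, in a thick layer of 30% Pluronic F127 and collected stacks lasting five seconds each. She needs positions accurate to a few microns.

**Will the gel hold them?** It probably will not. Adult C. elegans move about 120 µm per five seconds in it, and about 24 µm even with 40 µm spacers.

**What should she change?** She should mix 30 µm beads into cold gel and press the coverslip onto them. Flattening to just under half their diameter holds C. elegans within 1–2 µm and is well tolerated for ten minutes.

**Will this transfer?** That is uncertain, and even C. elegans results vary between labs. She should check a time-lapse and compare recovered worms with unmounted controls.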